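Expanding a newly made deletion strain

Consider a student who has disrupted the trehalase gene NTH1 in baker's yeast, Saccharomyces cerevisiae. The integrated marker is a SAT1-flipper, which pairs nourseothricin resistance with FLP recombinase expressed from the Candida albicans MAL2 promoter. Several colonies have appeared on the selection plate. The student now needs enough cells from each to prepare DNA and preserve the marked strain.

The customary next step is an overnight in selective broth, but yeast bearing this cassette grows inefficiently there, and sound clones can appear false. Withholding the antibiotic invites marker loss, since MAL2 remains partly active on glucose. The student should therefore propagate the clones on solid YPD containing 10 or 75 µg/mL nourseothricin, at a dose that inhibits the parent, and harvest by scraping patches. The broth defect is known only qualitatively, from W303 strains. In another background, it can be checked by inoculating one verified clone into both selective broth and selective agar.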